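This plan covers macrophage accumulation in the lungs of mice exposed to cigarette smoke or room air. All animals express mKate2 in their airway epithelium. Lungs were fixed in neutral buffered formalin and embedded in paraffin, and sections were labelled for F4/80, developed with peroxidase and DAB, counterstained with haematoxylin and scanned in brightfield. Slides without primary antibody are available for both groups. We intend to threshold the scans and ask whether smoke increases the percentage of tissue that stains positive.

Standard area thresholding is suitable. The reporter would matter in a fluorescence assay, since mKate2 can keep emitting after paraffin processing and would be expected to enlarge an Alexa Fluor 594 area measured through Texas Red filters. These scans record light absorbed by DAB in brightfield. Surviving mKate2 produces no brown deposit, so the analysis needs no reporter correction.

1. Confirm that all scans share the same illumination and white balance, and conceal their group labels.
2. Outline the lung tissue, excluding folds, tears and empty air spaces.
3. Separate DAB from haematoxylin by colour deconvolution, using the same settings throughout.
4. Select a single DAB threshold using the slides without primary antibody. Consult both groups, since smoke can leave pigment in macrophages, and confirm that clearly stained cells are retained.
5. Divide DAB-positive area by tissue area and multiply by 100.
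6. Compare smoke with room air, using one value per animal.

We will report the outcome as F4/80-positive area from the existing slides.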